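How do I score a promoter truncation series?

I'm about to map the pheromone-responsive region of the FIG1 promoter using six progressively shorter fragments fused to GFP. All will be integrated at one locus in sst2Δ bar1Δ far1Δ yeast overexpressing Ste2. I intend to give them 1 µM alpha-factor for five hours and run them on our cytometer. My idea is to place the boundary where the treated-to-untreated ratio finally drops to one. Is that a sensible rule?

Your ratio may never reach one, even after you have removed every response element. In that strain, alpha-factor raises GFP per cell up to about fourfold in five hours from promoters as ordinary as TDH3 and PGK1. A fragment retaining only basal activity can thus look inducible and send you hunting for an element that isn't there. A dose series or a STE12 deletion won't expose this, because the nonspecific rise also scales with dose and depends on Ste12.

Here is how I would score the series.

1. Integrate TDH3-GFP at the same locus, and keep the reporter-free parent as a blank.

2. Run both with your six constructs, in triplicate, for five hours with and without 1 µM alpha-factor. Collect fluorescence and side scatter area (SSC-A) for single cells.

3. Subtract the treated blank from treated samples and the untreated blank from untreated ones. A fragment with no signal above the blank cannot give a meaningful ratio.

4. Look at TDH3 first, since this is the comparison that matters most. If it doesn't move, your original rule is fine.

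5. If it goes up, start by trying N = fluorescence/SSC-A for each cell. Take each culture's median and calculate N(treated)/N(untreated). You will know the adjustment is adequate if TDH3 comes out around one.

6. If TDH3 remains off, the next thing worth a go is each fragment's raw fold change divided by that of TDH3. Correcting is a bet that your fragments get about the same nonspecific rise as the control, so measure GFP mRNA for any with a small remaining response.

Put raw and adjusted values side by side in your figure. A fragment that rises several hundredfold is induced without further argument. For the rest, draw the boundary between the shortest fragment that responds more than TDH3 and the first that behaves like it.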